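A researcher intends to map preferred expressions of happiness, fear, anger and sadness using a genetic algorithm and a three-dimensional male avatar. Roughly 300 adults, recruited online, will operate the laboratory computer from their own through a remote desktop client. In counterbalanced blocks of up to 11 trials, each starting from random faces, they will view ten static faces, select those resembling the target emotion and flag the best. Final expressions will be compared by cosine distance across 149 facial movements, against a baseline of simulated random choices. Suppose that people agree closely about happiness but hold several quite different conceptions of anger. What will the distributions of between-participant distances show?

Let's start with what the distance responds to: the angle between two lists of movement weights. That includes real preferences, but also leftovers from random starts and mutations, especially in barely visible movements. With only 11 trials, even people who agree perfectly will finish some distance apart. This noise could blur the anger groups, but quite different conceptions should involve conspicuous brow, eye and mouth movements that selection can capture.

Could remote viewing hide them? Compression and lag would have to obscure those large features, which is unlikely with static faces.

Now suppose we had only one conception of anger. We would expect a single hump, possibly above happiness if anger is harder to evolve. Beating random choices would not distinguish that case from several conceptions, so we would want shared-target simulations or repeat runs.

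Under the stated assumption, we should see happiness concentrated at smaller, nonzero distances, well below the random baseline. Anger should sit higher and spread more widely, mixing close pairs who share a conception with more numerous distant pairs who don't. We may see a shoulder or separate peaks if the groups are tight, but overlap could leave one broad hump, so we should identify the conceptions by clustering the faces themselves.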